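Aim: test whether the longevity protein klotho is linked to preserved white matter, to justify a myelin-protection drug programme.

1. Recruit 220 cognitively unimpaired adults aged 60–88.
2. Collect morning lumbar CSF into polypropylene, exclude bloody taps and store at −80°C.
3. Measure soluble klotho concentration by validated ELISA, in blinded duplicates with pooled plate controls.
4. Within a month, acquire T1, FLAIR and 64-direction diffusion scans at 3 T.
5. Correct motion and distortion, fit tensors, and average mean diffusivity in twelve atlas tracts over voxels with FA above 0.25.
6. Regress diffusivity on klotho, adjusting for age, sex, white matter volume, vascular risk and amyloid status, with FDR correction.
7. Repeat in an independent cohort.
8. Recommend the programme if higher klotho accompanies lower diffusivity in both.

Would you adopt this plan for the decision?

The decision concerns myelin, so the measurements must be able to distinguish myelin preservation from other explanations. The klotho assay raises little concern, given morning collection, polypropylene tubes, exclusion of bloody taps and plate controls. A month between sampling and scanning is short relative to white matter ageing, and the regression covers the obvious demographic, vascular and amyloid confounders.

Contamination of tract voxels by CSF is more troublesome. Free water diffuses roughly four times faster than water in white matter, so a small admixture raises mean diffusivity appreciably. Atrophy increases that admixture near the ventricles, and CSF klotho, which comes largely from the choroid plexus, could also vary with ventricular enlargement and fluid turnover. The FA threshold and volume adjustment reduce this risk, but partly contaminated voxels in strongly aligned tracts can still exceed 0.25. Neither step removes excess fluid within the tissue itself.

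When would this create an association rather than just noise? Ventricular size would have to vary between participants and move both measurements. Larger ventricles may dilute klotho while raising measured diffusivity, so people with small ventricles would show higher klotho and lower diffusivity, exactly the result that triggers the programme. The risk would be small in young adults with similar ventricles. Dilution would not apply directly to a blood marker, and should matter less for a ratio of similarly diluted proteins. Here, however, the predictor is a raw CSF concentration in people aged 60 to 88, whose ventricles differ widely even at the same age and white matter volume. A second older cohort could reproduce the same bias.

The plan should be adopted only with ventricular size in the model. Measure ventricular and intracranial volumes on the T1 scans, regress the first on the second, and keep the standardised residual. Fit each tract with and without that covariate in the same participants, reporting both klotho coefficients with confidence intervals. Recommend the programme only if the coefficient largely holds in both cohorts. If it shrinks substantially, report that the link cannot be separated from ventricular enlargement. That would not prove an artefact, since enlargement also reflects real degeneration, but it would be too weak a basis for the programme.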